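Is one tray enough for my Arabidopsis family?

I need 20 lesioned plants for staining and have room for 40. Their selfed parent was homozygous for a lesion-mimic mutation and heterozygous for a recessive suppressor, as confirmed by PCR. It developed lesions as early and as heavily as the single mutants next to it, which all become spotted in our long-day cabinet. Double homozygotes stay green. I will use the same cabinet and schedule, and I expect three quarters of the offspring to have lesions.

Yes, 40 established plants should be enough. This calculation goes wrong when an allele that is recessive for other traits suppresses lesions in a single copy, as sid2 does in atips1. Heterozygotes then stay green, and only a quarter of the family develops lesions.

Your parent has already answered that question. It carried one suppressor allele in the relevant background and was fully lesioned under the conditions you will use. The suppressor is therefore recessive for this trait, and the ordinary expectation applies.

The quarter of the offspring with no suppressor allele and the half with one should all form lesions, giving p = 0.75. With N = 40, you expect 30. The count you can rely on with roughly 97.5% confidence is Np − 2√(Np(1−p)), or about 24, which comfortably covers your 20.

Sow a few spare seeds so that every position is filled, include your usual single-mutant controls, and go ahead. You can also expect about ten green plants, which should be the double homozygotes.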